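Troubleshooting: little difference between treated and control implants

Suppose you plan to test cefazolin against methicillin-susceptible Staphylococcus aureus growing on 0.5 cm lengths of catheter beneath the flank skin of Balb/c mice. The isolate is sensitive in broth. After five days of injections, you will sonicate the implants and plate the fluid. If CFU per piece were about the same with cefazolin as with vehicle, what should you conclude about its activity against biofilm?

Counts from intact subcutaneous tubes may make an active antibiotic look ineffective. Vancomycin can fail against S. aureus in whole pieces while reducing it on pieces split lengthwise, though the splitting itself is not proven to be responsible. Before rejecting cefazolin, test the two forms together.

Take pieces from one batch and split half before inoculation, opening every channel. Coat with serum, inoculate, rinse, and plate spares to check for even adhesion. Give each mouse both forms in separate pockets, with the split pieces lying lumen down against the tissue. When untreated counts plateau, give separate groups of several mice vehicle, cefazolin or a reference drug expected to work.

Record plugging and orientation at removal. For each form, average log10 CFU per mouse, then calculate vehicle mean minus treated mean. Repeat the pilot, because runs vary.

Judge each drug separately. If neither form responds, examine dose, susceptibility and biofilm tolerance. If both respond alike, retain whole tubes. If split pieces respond clearly better, adopt them and report activity against tissue-exposed biofilm, noting any lower vehicle counts that could flatter the drug.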